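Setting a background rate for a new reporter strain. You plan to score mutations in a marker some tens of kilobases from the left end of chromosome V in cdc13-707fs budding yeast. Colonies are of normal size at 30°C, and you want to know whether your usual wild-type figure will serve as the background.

Measure the marker's mutation rate in both mutant and wild type, matching position and growth temperature. Use at least twelve colonies each, and compare median rates with 95% confidence intervals. Colony size is no guide, because this mutant grows normally at 30°C while mutation-prone single-stranded DNA extends about 70 kb inward. At 50 kb, a borrowed wild-type figure is about fourfold too low. If your rate is raised, use the measured value as background. If you need an unaffected marker, move it to where the rates match, trying just beyond 90 kb first.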